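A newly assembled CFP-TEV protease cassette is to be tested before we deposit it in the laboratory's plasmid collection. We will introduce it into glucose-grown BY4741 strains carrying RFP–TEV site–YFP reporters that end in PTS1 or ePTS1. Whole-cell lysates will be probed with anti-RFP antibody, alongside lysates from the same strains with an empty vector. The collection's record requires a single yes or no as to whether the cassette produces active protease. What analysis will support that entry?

The western blot will decide the entry.

These strains do need a different readout when the purpose is to rank their tags. PTS1 and ePTS1 produce matching blots even though imaging at high protease separates them roughly tenfold, so that comparison is made from peroxisomal and cytosolic RFP brightness. The present record asks only whether the enzyme is active. A protease-dependent fragment of the correct size answers that, regardless of the compartment in which the cut occurs or whether it comes before import.

1. We will grow three independent transformants for each reporter with the cassette, and three with the empty vector, in selective medium containing 2% glucose. A strain with no reporter will identify nonspecific antibody bands.
2. We will harvest equal amounts of cells during exponential growth and prepare extracts under rapidly denaturing conditions, so that the enzyme does not keep working in the tube.
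3. We will calculate the expected masses of the whole reporter and its RFP-containing fragment before running the gel.
4. We will run each cassette sample beside its empty-vector control and a size ladder, transfer the proteins, and verify loading with a total-protein stain.
5. We will probe for RFP and record exposures that are not saturated.
6. We will score a lane as positive if the expected fragment is clearly enriched over its control, with a corresponding fall in the full-length share. Breakdown bands present equally in both lanes will not count.
7. If the empty-vector lanes lack a clear full-length band, we will repeat the preparation before scoring anything.

Similar patterns in the PTS1 and ePTS1 lanes will simply count as cleavage of both reporters, and the record will make no statement about their import. If all cassette transformants score positive, we will enter yes and deposit the plasmid.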